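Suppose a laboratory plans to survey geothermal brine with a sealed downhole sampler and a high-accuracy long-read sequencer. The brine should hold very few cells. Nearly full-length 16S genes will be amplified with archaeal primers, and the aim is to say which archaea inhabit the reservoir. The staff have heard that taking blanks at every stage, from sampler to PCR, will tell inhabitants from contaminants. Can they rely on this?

Without blanks, the laboratory would have little basis for naming inhabitants. Methanogens and other archaea appear in extraction blanks from deep subsurface surveys, and deleting published contaminant genera leaves every unlisted organism in place, wherever it came from. Longer reads do not alter that logic.

Controlling every stage is a sensible starting design, but it may not sort the archaea cleanly. A sequence shared by brine and blank, for instance, might have originated in either. The design therefore supports a verdict of "probable" at best.

Collect a rinse of the cleaned sampler, a field blank and any water introduced into the well. Add a few extraction blanks and no-template reactions. Process them all with the reagent lots and archaeal primers used for the brine, and sequence them even if no product is visible. Before removing any taxa, tabulate the counts of each exact variant in brine and controls.

The laboratory should list as probable inhabitants those variants that recur in brine and appear in no control, and leave unassigned any that are similarly represented in blanks.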